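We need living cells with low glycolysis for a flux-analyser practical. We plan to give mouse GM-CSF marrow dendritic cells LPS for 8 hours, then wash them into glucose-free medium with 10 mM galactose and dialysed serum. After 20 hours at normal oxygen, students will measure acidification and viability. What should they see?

You are restricting one pathway while another remains available, which can disguise the restriction if both feed your readout. Plant mutants with poor cell-to-cell RNA movement still show RNA-induced bleaching, probably because sap offers another path. In your cells, respiration in galactose keeps AMPK off and mTORC1 on, so testing mTORC1's glucose dependence requires low glucose without a substitute.

Your students, however, will measure the restricted pathway itself, and you want energy supply preserved. This is the job galactose suits. Expect much less glycolysis than in glucose, with viability holding for three days. Go ahead, and have them calculate glycolysis as basal acidification minus the rate after 2-deoxyglucose.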